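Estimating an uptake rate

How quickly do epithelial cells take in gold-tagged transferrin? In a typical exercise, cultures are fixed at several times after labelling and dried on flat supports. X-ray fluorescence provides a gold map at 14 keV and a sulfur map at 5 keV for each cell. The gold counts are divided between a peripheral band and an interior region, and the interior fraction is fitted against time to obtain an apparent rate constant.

Most people would map sulfur, draw the two regions, and then measure gold. However, the 5 keV exposure can shrink a cell even after fixation and drying. Peripheral gold then moves into the region already designated as interior. The curve may show uptake at time zero, and the fitted rate may be biased. Landmarks on the support offer no remedy, since they stay put while the cell deforms.

The sound sequence is gold first, sulfur last. Begin with a photograph, acquire full spectra at 14 keV for every time point, and only then change energy. Keep the sulfur dwell as brief as a clear outline allows, having chosen it on other cells. End with another photograph.

Before calculating anything, overlay the sulfur edge on a native signal, such as zinc, from the gold scan. Where the gap exceeds about a beam width, draw the regions from that signal or the first photograph. Then divide interior gold by total gold and fit the time course.

The evidence for shrinkage is qualitative and varies among laboratories. Two successive 5 keV maps of a surplus cell will test your own conditions.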